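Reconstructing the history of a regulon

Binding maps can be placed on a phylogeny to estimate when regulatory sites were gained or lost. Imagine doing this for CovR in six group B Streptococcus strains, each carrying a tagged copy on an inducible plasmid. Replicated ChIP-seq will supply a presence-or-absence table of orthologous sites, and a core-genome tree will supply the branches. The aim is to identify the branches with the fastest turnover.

Every false absence in the table can become a false evolutionary event. With one low inducer dose, a strain may show fewer than half the strong peaks of a relative, even though many of the missing sites are shared. Reduced phosphorylation is a plausible cause, as are reduced tagged protein and inefficient recovery. Build the table as follows.

First, grow every strain with 50 and with 200 ng/ml anhydrotetracycline, alongside uninduced and untagged controls. Higher induction shrinks the disparity for plasmid-expressed CovR in exponential, rich-medium cultures, but can increase background in more phosphorylated strains.

Second, quantify CovR by Western blot. Resolve its phosphorylated form using 20 μg of chilled, unboiled extract on a 12.5% Phos-tag gel, with a heated or non-phosphorylatable control.

Third, score presence when a site passes uniform criteria at either dose, for example more than fourfold enrichment with an irreproducible discovery rate under 0.05.

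Fourth, inspect enrichment across strains at each site, analyzing promoters and non-promoters separately. Totals are no guide to activity, because low phosphorylation can weaken some peaks while adding others. Reexamine absences at enrichment above onefold, and code these widespread weak signals as unknown.

Fifth, review gene content, sequence and phosphorylation for every remaining absence. Even a highly phosphorylated strain can have hidden sites, and it is not established that induction restores those favored by low phosphorylation.

Laboratories differ in their results on phosphorylation and binding, so test the actual strains before economizing. At both doses, compare replicate blots and ChIP-qPCR of sequence-identical promoter and non-promoter sites, including weak sites, an unbound locus and an untagged control. Agreement within replicate scatter justifies one dose. Unequal abundance calls for adjustment and retesting. Unequal phosphorylation or enrichment calls for sequencing both doses, although it does not reveal why peaks differ.

Estimate turnover from the reviewed table, entering unresolved sites as missing data.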